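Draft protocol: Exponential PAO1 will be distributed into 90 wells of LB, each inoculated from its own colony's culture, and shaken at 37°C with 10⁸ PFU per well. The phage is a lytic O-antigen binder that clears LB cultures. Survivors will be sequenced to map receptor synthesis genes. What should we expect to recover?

Comments: Repeatedly picking siblings is no concern, because the cultures are independent.

Rich medium can undermine such selections when cells show too little receptor to be killed. That is probably why LUZ24-like phages can fail in LB, where Psl is roughly tenfold lower, and succeed in acetate minimal medium. Labs report mixed results, so clearing is the thing to check for any phage. Yours already meets that test, and O-antigen phages select readily in LB. Expect mainly mutants in O-antigen or LPS core synthesis.

1. Keep LB for precultures, selection and retesting.
2. Adjust the inoculum until 20–80 wells stay clear.
3. Streak survivors three times and confirm resistance.
4. Sequence them alongside the parent.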